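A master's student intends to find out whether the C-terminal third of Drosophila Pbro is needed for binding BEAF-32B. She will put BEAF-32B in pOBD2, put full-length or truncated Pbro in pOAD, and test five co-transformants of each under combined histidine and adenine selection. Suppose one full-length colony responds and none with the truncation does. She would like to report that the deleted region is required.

The telling detail is that four colonies fail even with intact Pbro.

**1. Does the truncation's 0/5 show lost binding?**

No. The intact pair binds, yet activates the reporters in only 5–10% of colonies. By (1 − p)^5, an unaffected truncation would give five blanks about 60–75% of the time.

**2. What should she do instead?**

She should patch about 100 individual colonies each of the intact pair and both empty-vector controls on reporter medium with X-α-Gal. She then counts blue, growing patches and applies Fisher's exact test, adding colonies for a borderline excess. With a minority above background, counting responders among 50–100 truncation colonies is the sensible next attempt. Rare positives need an independent transformation and a pull-down.

**3. What could her report say?**

Given 0/100, she could safely write "interaction not detected, with a 95% upper bound of about 3% responding". Writing "few colonies respond because binding is weak" would present a possible explanation as a finding. With only five colonies tested, she should leave out "required".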